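Who checks that a neutral control is neutral? I've been reading about reporters of RNA splicing, where a published inert insert can carry an unnoticed motif that suppresses a splice site. Against it, true suppressors appear to do nothing. More generally, matching a control can mean that both are active.

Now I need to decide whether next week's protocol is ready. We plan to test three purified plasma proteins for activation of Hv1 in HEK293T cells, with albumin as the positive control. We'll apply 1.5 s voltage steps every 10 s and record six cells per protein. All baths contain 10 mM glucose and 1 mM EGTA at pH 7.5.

Here too, everything is judged against one untested reference. The EGTA bath corresponds to the insert, and our proteins to the overlooked suppressors. In these cells, EGTA alone shifts activation by about −40 mV, after which albumin does nothing more, probably because gating is saturated. Our positive control would fail, and other activators might vanish with it.

It isn't ready. I'll make the main bath without chelator or added divalent ions, and first compare plain bath, protein, EGTA and both at matched pH. A hit could still just be scavenging inhibitory zinc, so each will go on to the poorly zinc-binding H140A mutant and a FRET test of association.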